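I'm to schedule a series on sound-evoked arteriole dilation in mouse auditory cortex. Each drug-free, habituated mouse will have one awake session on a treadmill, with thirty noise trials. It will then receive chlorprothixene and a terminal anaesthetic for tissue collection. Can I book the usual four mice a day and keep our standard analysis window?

Seeing a sedative in a vascular protocol makes me pause, because a drug can silence the responding tissue while its input carries on. Chlorprothixene can nearly wipe out dilation behind normal-looking wide-field calcium, which would leave me analysing noise. Labs report mixed results, so for sedated recordings I'd check that, and start from about 1% isoflurane alone.

But the drug must be in the animal during the measurement. Here every diameter is recorded before the injection, and no mouse is imaged again. There is no washout to schedule and no anaesthetic delay to accommodate. I'll book four a day, leave the drugs as written, and use our usual awake peak window.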